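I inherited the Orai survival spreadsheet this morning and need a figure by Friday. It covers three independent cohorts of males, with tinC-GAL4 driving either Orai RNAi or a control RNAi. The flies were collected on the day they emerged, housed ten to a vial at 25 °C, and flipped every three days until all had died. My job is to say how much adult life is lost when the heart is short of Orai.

Could anything besides the heart be widening the gap? With 4xhand-GAL4 I would worry, because Orai knockdown then damages the wings, probably via the wing hearts, and exaggerates the lifespan loss. That would call for clipping every group at eclosion.

These crosses used tinC-GAL4, though, which spares the wings, so intact flies give a fair comparison. I'll plot Kaplan–Meier curves from the existing records, subtract the knockdown median from the control median in each cohort, and run a log-rank test stratified by cohort.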